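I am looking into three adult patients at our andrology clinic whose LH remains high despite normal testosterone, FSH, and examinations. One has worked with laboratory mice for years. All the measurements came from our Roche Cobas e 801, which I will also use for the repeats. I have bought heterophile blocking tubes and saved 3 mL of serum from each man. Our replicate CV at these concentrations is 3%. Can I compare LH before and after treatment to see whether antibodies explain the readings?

Yes, a straightforward paired comparison suits your case. The tubes are known to cause sporadic, large false increases with Beckman Access/DxI LH, whose particles carry goat anti-mouse complexes that may interact with the blocker. Your measurements are all on Roche, which uses a different particle design and normally changes very little with this treatment. You can read a fall in the ordinary way.

First, mix each serum and pipette the manufacturer's stated volume into a blocking tube. Put a matching portion in a plain tube. Do likewise with a few sera from patients whose LH fits their clinical picture.

Next, incubate the portions side by side for the specified time. Check that routine quality control passes, and assay each pair together. Use the fresh untreated measurement as your baseline, since the historical value adds storage and between-run differences.

Then divide each treated result by its untreated partner. Your threshold for a change beyond analytical noise is 2.8 × 3%, or 8.4%, so ratios from about 0.92 to 1.08 count as unchanged. The comparison sera should generally lie in that interval. If they shift together, check volumes and handling before proceeding.

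Now judge each man separately. A ratio well below 0.92 supports antibody interference, especially if LH drops to a level consistent with his other hormones. Repeat any borderline pair. Exposure to mice makes interference plausible in one patient, but apply the same criterion to all three.

Finally, report any convincing decrease as evidence that the initial result was falsely elevated, and note it in the patient's record. Blocking can be partial, so the remaining value may still overstate his LH. Where nothing changes, the elevation may be real or may reflect something this blocker does not remove. Refer that serum for another manufacturer's assay if the clinician still doubts it.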